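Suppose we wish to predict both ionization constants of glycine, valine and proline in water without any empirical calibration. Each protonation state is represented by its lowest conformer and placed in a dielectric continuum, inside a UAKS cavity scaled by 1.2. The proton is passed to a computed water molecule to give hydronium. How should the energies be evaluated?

Although IEF-PCM is the standard continuum model, under these conditions it places amino acid pKa values an average of two units or so above experiment. The older D-PCM largely removes the displacement and reduces root-mean-square error by about half a unit to one unit. It does so only when escaped charge, the part of the electron density beyond the cavity, is explicitly compensated.

In practice, structures are first optimized with IEF-PCM and `6-31+G*`. Single points follow in Gaussian 09, using `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. The additional PCM input contains `ICOMP=4`, which requests compensation, together with `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. Water and hydronium receive the same treatment. The proton-transfer free energy then gives pKa = ΔG/(RT ln 10) − 1.74, where the constant allows for the concentration of liquid water. Residual errors of around two units are normal.

Two tempting substitutions should be resisted. The large `6-311++G(2df,2pd)` basis usually worsens agreement, and with ωB97X-D the compensated model falls behind IEF-PCM. For these three amino acids, use compensated D-PCM at the M06-2X/`6-311++G**` level.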